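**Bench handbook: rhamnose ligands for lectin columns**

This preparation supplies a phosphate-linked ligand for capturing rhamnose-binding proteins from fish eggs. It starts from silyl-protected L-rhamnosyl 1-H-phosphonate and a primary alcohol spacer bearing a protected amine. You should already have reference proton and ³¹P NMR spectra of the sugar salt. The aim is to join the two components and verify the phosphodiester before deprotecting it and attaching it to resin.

1. **Use 2,6-lutidine for the coupling and for the iodine solution.** General protocols specify pyridine, but it can expel an activated phosphorus group from a reactive anomeric centre, wasting sugar as an N-glycosyl pyridinium salt. The two methyl groups of lutidine obstruct this attack. Either stage may be vulnerable, which makes this the most important instruction.
2. **Start small and budget for about 40% yield.** These conditions are borrowed from an arabinose derivative. Their advantage is unmeasured and their transfer to rhamnose is untested, so weigh your first product before scaling up.
3. **Dry the salt by toluene co-evaporation and a night under vacuum.** Residual water would hydrolyse the activated intermediate.
4. **Mix it with 4–5 equivalents of spacer in dry lutidine for ten minutes.** Use 1–2.4 mL per 0.1 mmol of sugar. The alcohol is then available as soon as activation begins.
5. **Slowly add 2.5–4.5 equivalents of pivaloyl chloride at room temperature.** The top of this range suits simple alkanols.
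6. **Reserve about 22 hours and sample for ³¹P NMR.** Coupling is far slower in the hindered base. Proceed as soon as it finishes, particularly with cyclic disiloxane protection, which opens on standing.
7. **Oxidise at 0 °C for one hour.** Use 1.5 equivalents of iodine in 50:1 lutidine/water, at 1 mL per 0.1 mmol. The water supplies the new oxygen on phosphorus.
8. **Reduce leftover iodine with thiosulfate in triethylammonium bicarbonate, then extract into chloroform.** Buffering protects the acid-sensitive linkage.
9. **Separate on silica with 0–10% methanol in chloroform containing 1% triethylamine.** Repeat if necessary, then wash with the buffer so that the ligand is stored as its stable triethylammonium salt.
10. **Verify the linkage in CDCl₃.** Look for phosphorus near −2 ppm and its coupling of roughly 6–7.5 Hz to the anomeric proton, which shows that the sugar remains attached. Substantial peaks near −5 or −9 ppm indicate pivaloyl by-products. In that event, repeat with less solvent, five equivalents of spacer and 2.5 of activator.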